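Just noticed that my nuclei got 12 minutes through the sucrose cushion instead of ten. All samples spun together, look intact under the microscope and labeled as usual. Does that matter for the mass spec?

No, two extra minutes won't matter. The nuclei just sat in the pellet slightly longer, every sample had the same spin, and their appearance and labeling were normal. Note the time in your records and carry on with the mass spec preparation.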